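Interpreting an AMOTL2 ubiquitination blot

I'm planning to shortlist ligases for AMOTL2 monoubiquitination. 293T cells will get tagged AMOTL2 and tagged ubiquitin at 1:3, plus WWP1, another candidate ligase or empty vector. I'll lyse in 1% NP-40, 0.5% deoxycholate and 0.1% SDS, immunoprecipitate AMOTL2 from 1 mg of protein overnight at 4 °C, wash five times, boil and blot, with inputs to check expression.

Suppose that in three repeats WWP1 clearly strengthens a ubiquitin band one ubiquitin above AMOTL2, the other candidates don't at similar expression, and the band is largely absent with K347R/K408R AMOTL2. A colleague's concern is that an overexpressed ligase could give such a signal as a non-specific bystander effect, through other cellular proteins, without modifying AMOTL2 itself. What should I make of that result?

For your colleague's explanation to work, the ubiquitin would have to sit on another protein that comes down with AMOTL2. Your buffer is not fully denaturing, so some partners could survive the washes. However, boiling separates them, and each then runs at its own size. The bystander would have to run exactly one ubiquitin above AMOTL2 and also lose its signal when two AMOTL2 lysines are changed to arginine. That is an unlikely coincidence, whereas ubiquitin attached to AMOTL2 predicts both observations. The failure of the other ligases at similar expression also argues against a general effect of ligase overexpression.

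A cell experiment leaves open whether WWP1 transfers the ubiquitin itself or acts through another enzyme. That is a question for later work with purified proteins, and a shortlist does not depend on it.

Take the result as good evidence that WWP1 promotes monoubiquitination of AMOTL2 itself, most likely at K347 or K408, and put WWP1 at the top of your list.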